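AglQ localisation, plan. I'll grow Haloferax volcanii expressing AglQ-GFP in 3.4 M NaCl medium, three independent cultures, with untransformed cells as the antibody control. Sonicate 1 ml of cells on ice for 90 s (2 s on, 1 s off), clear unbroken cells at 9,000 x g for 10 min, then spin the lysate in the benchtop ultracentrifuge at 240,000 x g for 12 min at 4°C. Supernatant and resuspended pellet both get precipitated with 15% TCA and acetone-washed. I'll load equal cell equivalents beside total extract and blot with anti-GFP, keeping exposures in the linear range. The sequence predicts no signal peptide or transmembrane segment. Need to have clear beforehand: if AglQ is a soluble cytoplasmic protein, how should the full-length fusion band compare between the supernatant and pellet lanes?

A soluble AglQ-GFP fusion should be released by sonication and then sediment as a small particle, at roughly 4 to 6 S as a monomer and somewhat more as an oligomer. Membrane fragments and vesicles typically sediment tens to hundreds of times faster.

Is 12 minutes a suitable spin to tell these apart? It sounds brief, but benchtop rotors have short sedimentation paths, and at 240,000 x g they clear particles of very roughly 100 S in that time from dilute buffer. A protein of about 5 S would move only a small fraction of the way down the tube. Concentrated salt makes the liquid denser and more viscous, slowing everything, so some of the smallest vesicles could stay in suspension. That would not move a soluble protein into the pellet, however, and with no predicted signal peptide or transmembrane segment there is little reason to expect the fusion to be riding on those vesicles.

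The routes by which soluble protein does reach the pellet are minor. Unbroken cells have already been removed by the 9,000 x g spin. Liquid left on the pellet or trapped in vesicles amounts to perhaps a few tens of microlitres out of 1 ml, so carryover should be roughly a few percent. Both fractions go through the same TCA precipitation, and equal cell equivalents with linear exposures allow their band intensities to be compared directly. The untransformed cells will identify any cross-reacting bands, and I'll score the band at the mass of AglQ plus about 27 kDa.

The full-length fusion band should therefore be strong in the supernatant, close to its intensity in the total extract after allowing for unbroken cells and handling losses, and faint or absent in the pellet. As a rough estimate, 90% or more of the recovered signal should be in the supernatant in all three cultures.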